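A hasty observer takes an unlit synapse for a working one. When neurons are silenced by an enzyme expressed alongside a fluorescent marker, the enzyme can block transmission at levels where the marker is invisible. Silenced terminals then get counted as active controls, and the measured difference shrinks.

Veterinary laboratories face something similar with Campylobacter fetus. Traditionally, growth on 1% glycine rules out the subspecies responsible for a notifiable cattle disease. Yet some of its members tolerate slightly more, which is probably one reason that they get the wrong name. In each case, a single compulsory property defines a class, and real members without it are filed elsewhere.

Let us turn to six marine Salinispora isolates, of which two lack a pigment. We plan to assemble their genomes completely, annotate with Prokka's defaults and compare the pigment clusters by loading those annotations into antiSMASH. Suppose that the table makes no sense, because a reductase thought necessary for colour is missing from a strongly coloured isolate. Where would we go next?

Ask what a sequence had to satisfy to enter that table, since any absolute requirement can misfile an exception. Here, instead of glowing or failing to grow, a candidate must avoid predicted RNAs. A reductase that doesn't is filed under "absent", and we go hunting for a substitute enzyme that needn't exist. In Salinispora this is a suspicion to test. Fortunately, unlike the microscopist, we need no new controls, because the evidence remains in the DNA.

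Default Prokka removes a coding sequence for overlapping even a doubtful tRNA on the opposite strand, and antiSMASH accepts the shortened list. Rerun all six as unannotated assemblies, using `--genefinding-tool prodigal`, and search the puzzling isolate with tblastn. Then repeat its Prokka run with `--cdsrnaolap`, which permits overlaps. If this rule was responsible, a full-length reductase should return between its usual neighbours, and you should score it as present with an annotation conflict.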